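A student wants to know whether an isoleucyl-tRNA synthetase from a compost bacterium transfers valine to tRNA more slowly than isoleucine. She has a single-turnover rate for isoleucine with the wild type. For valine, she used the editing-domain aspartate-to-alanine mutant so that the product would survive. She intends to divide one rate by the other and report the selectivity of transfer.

That quotient would count any slowing caused by the mutation as discrimination against valine. Each rate depends on both enzyme and amino acid, so:

k(wild type, Ile)/k(mutant, Val) = [k(wild type, Ile)/k(mutant, Ile)] × [k(mutant, Ile)/k(mutant, Val)].

Only the second factor measures selectivity. The first can be around three, although the substitution lies far from the synthetic site. Evidence for slower transfer is limited, but unchanged transfer in *E. coli* cannot exclude it here. She should measure isoleucine transfer in her mutant, allowing for up to fivefold slowing, and report the second factor.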